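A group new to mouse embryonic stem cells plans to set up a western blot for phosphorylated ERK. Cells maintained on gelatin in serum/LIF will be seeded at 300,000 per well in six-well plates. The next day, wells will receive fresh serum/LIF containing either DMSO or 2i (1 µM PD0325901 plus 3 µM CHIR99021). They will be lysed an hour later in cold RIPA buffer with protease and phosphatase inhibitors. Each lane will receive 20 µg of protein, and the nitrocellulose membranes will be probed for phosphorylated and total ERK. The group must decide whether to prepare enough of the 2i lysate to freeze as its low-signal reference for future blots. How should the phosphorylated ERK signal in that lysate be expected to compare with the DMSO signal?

We would expect a large drop, because PD0325901 inhibits MEK, the kinase that phosphorylates ERK's activation loop. Before freezing a batch on that basis, let's see whether anything here could keep the signal high or erase the contrast.

Could the dose or time be inadequate? At 1 µM we are well above the concentration needed to inhibit MEK in cells, even with serum present, and phosphatases turn over ERK's phosphates within minutes. An hour is ample. Fresh serum and LIF will stimulate the pathway, but both act through MEK, and any brief pulse while the drug enters should have decayed by harvest.

Could feedback restore the signal? Losing ERK activity relieves inhibition of RAF, so phosphorylated MEK may accumulate. But we are blotting for phosphorylated ERK, and substantial escape at this dose within an hour is unlikely. CHIR99021 inhibits GSK3 and gives us no route around the MEK block.

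Could the DMSO lane be too faint for a comparison? These cells make their own FGF4 and have just received fresh serum and LIF. Even after the early peak has passed, we should readily detect phosphorylated ERK in 20 µg of protein, and cold lysis with phosphatase inhibitors should preserve it.

Might we mistake a failed blot for successful inhibition, given that the group is new to these cells? The design already covers that. The DMSO lane shows whether the phospho-antibody works, while total ERK shows whether the 2i sample was loaded and transferred. One hour is also too short for much change in ERK abundance or in the makeup of the culture.

So we can be highly confident that the 2i lysate will show much weaker phosphorylated ERK bands at about 42 and 44 kDa than the DMSO lysate, probably faint or undetectable, with similar total ERK. We should go ahead as planned and prepare enough to freeze in aliquots as the low-signal reference.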